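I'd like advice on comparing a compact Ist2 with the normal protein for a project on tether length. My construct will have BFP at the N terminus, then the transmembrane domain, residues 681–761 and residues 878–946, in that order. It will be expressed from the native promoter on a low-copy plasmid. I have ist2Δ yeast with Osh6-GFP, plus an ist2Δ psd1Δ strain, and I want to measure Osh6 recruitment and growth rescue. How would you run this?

Your two readouts arise from different parts of the same process. The cortical green signal appears when Osh6 binds the Ist2 tail at ER–plasma membrane contacts. Growth without ethanolamine depends on phosphatidylserine transport, which cells lacking Psd1 need to supply their remaining route to phosphatidylethanolamine.

Shortened Ist2 can give misleading data when the plasma-membrane-binding end is removed. The tagged protein may then mislocalize and look aggregated, with results differing among labs, so that design has to be imaged before use. Yours keeps residues 878–946 as well as the transmembrane domain. It also has the Osh6-binding region, 704–761, with 23 extra residues on its ER side. That arrangement gives normal localization and phosphatidylserine transport, so you can run the ordinary comparison.

1. Build the compact construct as described. Put full-length Ist2 and the Δ736–743 binding mutant in the same vector, with the same tag and promoter, as your positive and negative controls.

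2. Transform each plasmid into both strains, and keep several independent transformants as replicates. Maintain plasmid selection, and supply ethanolamine to the ist2Δ psd1Δ cells.

3. For recruitment, grow the Osh6-GFP strains to mid-log phase and photograph them with identical settings. Subtract background, then divide cortical fluorescence by cytosolic fluorescence for each cell. Average within each transformant before comparing constructs.

4. For function, preculture the ist2Δ psd1Δ strains with 2 mM ethanolamine. Wash the cells, match their densities, and spot serial dilutions on medium with and without ethanolamine. Incubate the plates together.

5. Report recruitment and rescue separately, placing the compact construct against both controls for each measurement.

Go ahead with the design you have, and interpret the results as the behaviour of a shorter tether attached to both membranes.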